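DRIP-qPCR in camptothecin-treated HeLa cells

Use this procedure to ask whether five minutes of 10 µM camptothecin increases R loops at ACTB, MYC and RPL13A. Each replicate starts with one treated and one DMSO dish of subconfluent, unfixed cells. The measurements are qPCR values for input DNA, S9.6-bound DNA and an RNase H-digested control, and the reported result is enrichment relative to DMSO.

1. At five minutes, draw off the medium and rinse both dishes with prewarmed PBS. Do not add lysis buffer yet. SDS would leave a permanent nick wherever Top1 is trapped, apparently allowing adjacent R loops to unwind. This mainly affects the treated dish and can erase a real increase.
2. **Incubate both dishes in drug-free medium for 15 minutes at 37°C.** Top1 rejoins the DNA during this period, which matters more than any later correction.
3. Remove the medium and scrape into SDS/proteinase K at room temperature, now that most cuts should be sealed.
4. Spike in hybrid-containing material before immunoprecipitation to track pulldown efficiency. Neither this nor RNase H digestion detects extraction losses.
5. Calculate N = locus percent input / spike-in percent input. Report N(camptothecin) / N(DMSO), stating the pulse and recovery lengths because both affect the value.
6. On first use, include a pair lysed without recovery, which should show weaker induction. The interval has been examined at only selected loci and may need adjusting for our cells.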